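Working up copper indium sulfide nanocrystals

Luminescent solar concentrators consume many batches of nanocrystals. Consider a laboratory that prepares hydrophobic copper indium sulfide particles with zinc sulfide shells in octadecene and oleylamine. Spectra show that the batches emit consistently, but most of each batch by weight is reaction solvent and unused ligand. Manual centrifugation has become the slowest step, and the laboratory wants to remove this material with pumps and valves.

Feed the crude together with methanol onto methanol-conditioned, nonporous, octadecyl-silanized glass beads of about 70–110 μm. Methanol leaves the oil as a second liquid phase, which wets the beads and retains the particles. Loading in ethanol, by analogy with centrifugation, gives poorer capture because less oil stays on the beads and precipitated particles do not attach unaided.

This behavior is established only for one CdSe/ZnS formulation, so test other materials in a vial. Shaken with crude and methanol, the beads should acquire a coating that fluoresces under ultraviolet light. Loose flocs or floating droplets indicate unsuitable conditions, and a fully dissolved crude cannot be captured this way.

Begin with 2 mL of crude per 24 mL column, at up to 10 mL/min, leaving the last quarter of the bed dark. Measure washes in VE, the volume that clears 99.5% of a dye pulse. Pass about 2 VE of methanol, followed by about 0.5 VE of ethanol. Ethanol extracts impurities more efficiently, but must be curtailed if particles escape. Recover the product in hexane.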